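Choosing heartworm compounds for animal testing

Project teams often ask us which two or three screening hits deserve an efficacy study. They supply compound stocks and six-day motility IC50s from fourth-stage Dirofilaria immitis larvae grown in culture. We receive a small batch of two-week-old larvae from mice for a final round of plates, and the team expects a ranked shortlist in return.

Most people would first bracket each screening IC50 with a few dilutions. Every well may then keep moving, leaving nothing to rank. Cultured larvae are underdeveloped despite their activity, and host-reared ones can be around two logs less sensitive.

1. Take each compound to 300–1,000 times its cultured IC50 if soluble, because the whole curve may have moved. Keep one dose near the old value and cluster the others high.
2. Inspect top doses in complete medium first, since precipitated drug overstates exposure. Match the control to the highest solvent level.
3. Include age-matched cultured larvae, comparing length and moulting, to confirm that development differs.
4. Fit day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C), where C is nominal concentration. List compounds that never reach 50% as above their highest usable dose, because extrapolated values give false rankings.
5. Shortlist using measured host-reared responses. Evidence covers very few drugs, so no common multiplier is justified.
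6. Do not reject a compound for weak paralysis alone, since it may still work in animals.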